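If you worked on plants, you would naturally assume that the sooner you add an inhibitor, the cleaner the test. But put freshly dissected Arabidopsis embryos on yucasin, which blocks auxin synthesis, and they can all die, for reasons unknown. You get no new embryos, and overstate their need for the hormone.

More plates won't help. When an opening treatment ruins the material, replication repeats the ruin.

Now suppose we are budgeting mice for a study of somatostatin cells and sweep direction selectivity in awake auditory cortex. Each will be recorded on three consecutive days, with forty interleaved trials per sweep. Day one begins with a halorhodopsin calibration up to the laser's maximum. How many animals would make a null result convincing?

Before calculating, look at what every animal receives first: an extreme exposure whose consequences could outlast it. The calibration is our early yucasin, and the cortical network is our embryo. Silence interneurons too strongly and sound responses can vanish, leaving irreversible bursts. All three days could be compromised, control trials included.

The plant error exaggerates a role. Ours would probably hide one, since these cells seem to sharpen tuning by restraining normal recurrent activity. And while embryos are helped by a day's delay, our remedy lies in the dose.

Nobody has quantified this risk, and some labs use bright light without obvious trouble, so build in the check. Schedule a baseline before the first flash. Increase brief pulses from dim, stopping once spontaneous firing clearly rises, by about 25–100%. Recheck light-off firing, burstiness and evoked responses after calibration and at each session's end. Then base your sample size on mice whose original state survives, and report the others separately.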